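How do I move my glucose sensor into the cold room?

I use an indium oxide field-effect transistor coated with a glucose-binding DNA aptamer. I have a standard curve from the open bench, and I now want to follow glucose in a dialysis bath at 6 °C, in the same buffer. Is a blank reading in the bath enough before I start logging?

Your current changes because binding moves the aptamer's negatively charged backbone relative to the channel. Glucose itself brings no charge. The signal thus reflects the difference between the free and bound shapes, and cooling can change the free one. It might prefold into the binding shape and capture glucose invisibly, or start from a shape that moves the opposite way. A blank only corrects the offset, so it isn't enough.

Titrate one chip at 6 °C, a few degrees either side, and bench temperature. Stabilize the baseline each time, let each addition settle, and include triplicates and a nonbinding control. Fit the current change, sign included, as S = Smax·c/(K + c), where Smax is the plateau and K is the half-saturating concentration.

If the response is dependable around 6 °C, use that fit alone to get c = K·S/(Smax − S) below saturation. If it is flat, try another aptamer or read aliquots at a responsive, calibrated temperature. Evidence for reversal comes from cortisol on organic transistors, so only these titrations will tell you whether yours does it.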